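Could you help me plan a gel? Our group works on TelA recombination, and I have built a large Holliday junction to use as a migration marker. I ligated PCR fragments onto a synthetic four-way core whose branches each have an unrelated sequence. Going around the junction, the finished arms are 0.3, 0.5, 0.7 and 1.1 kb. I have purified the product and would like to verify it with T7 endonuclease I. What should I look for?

Add up adjacent arms to get your expected bands, following the normal rule that the enzyme nicks two opposing strands. One cutting direction gives 0.8 and 1.8 kb, and the other gives 1.2 and 1.4 kb. Both account for the full 2.6 kb.

That rule can fail for junctions that hyperactive TelA generates at inverted repeats. Those can digest mainly to individual arms, even when the repeat has an asymmetric centre. Your core has four unrelated branches and no inverted repeat, so the normal prediction applies.

For the digest, start with about 3 units for 10 minutes at 30 °C in the supplier's buffer. Incubate a second aliquot without enzyme to show that the marker stays intact during handling. Load both beside a linear DNA ladder on a native agarose gel of about 1.2%, and run it far enough to separate 1.2 from 1.4 kb.

Look for loss of the slow band and appearance of the predicted pairs. One pair may be stronger, since the enzyme can favour one direction. If the sizes match, go ahead and use your marker.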